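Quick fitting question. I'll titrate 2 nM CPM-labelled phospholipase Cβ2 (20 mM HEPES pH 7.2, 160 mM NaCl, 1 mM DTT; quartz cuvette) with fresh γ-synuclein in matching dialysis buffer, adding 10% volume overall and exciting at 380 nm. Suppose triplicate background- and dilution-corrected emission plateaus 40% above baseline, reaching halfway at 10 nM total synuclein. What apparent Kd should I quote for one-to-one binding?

I first want to know whether the 40% rise could come from the additions themselves, since CPM responds to its surroundings. The synuclein arrives in matching dialysis buffer, though, so pH, salt and DTT should barely change. The added volume is only 10%, and both dilution and background are corrected. A buffer effect would have to be large and also level off as the additions continued, which seems unlikely here. A buffer-only titration of labelled enzyme would show any small residual drift, but I wouldn't expect it to alter the reading.

Next I wonder about ligand depletion, because the 10 nM midpoint is total synuclein, whereas Kd is the free concentration at half occupancy. With 2 nM enzyme and one-to-one binding, 1 nM synuclein is bound at the midpoint, leaving 9 nM free. That is a modest correction, and the enzyme is far enough below Kd that the curve reports affinity. Even if only half the enzyme were able to bind, the estimate would move only to 9.5 nM.

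Taking the fluorescence change as proportional to occupancy, I would quote an apparent Kd of about 9 nM in this buffer for the CPM-labelled enzyme. I would obtain it from the quadratic one-to-one binding equation, with enzyme fixed at 2 nM and the plateau fitted, and take the uncertainty from the three titrations.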